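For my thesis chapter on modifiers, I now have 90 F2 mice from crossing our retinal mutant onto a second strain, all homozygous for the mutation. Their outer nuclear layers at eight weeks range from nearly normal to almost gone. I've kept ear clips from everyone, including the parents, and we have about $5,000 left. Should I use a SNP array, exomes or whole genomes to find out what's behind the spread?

Use a SNP array. F2s carry long parental blocks, so sequencing everyone adds little mapping resolution.

1. Measure outer nuclear layer thickness consistently, and rule out segregating rd1, rd8, rd10 and Rpe65 Leu450Met. The rd1 assay misses rd10, so Sanger sequence Pde6b exon 13 (c.1678C>T) in the parents and thinnest F2s. It may well be absent, but homozygotes lose most photoreceptors by this age, mimicking a strong modifier.
2. Run all 90 plus parents on MiniMUGA, roughly $1,500 to $3,000 with extraction, but get a quote. Check informative marker coverage first, since closely related substrains may need GigaMUGA or low-pass sequencing.
3. Map thickness as a continuous trait in R/qtl, with sex as a covariate and 1,000 permutations. Expect broad intervals and detection only of loci explaining about 20% of the variance or more. Linkage near your mutation will be hard to assess.
4. Shortlist candidates using Mouse Genomes Project variants. Spend the remainder on parental genomes if unsequenced, or more F2s if peaks are borderline.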